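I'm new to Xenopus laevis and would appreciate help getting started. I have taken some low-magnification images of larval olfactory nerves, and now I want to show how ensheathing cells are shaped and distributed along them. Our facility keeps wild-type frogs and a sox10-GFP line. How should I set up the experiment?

Stain for vimentin, which should show some 300 fusiform putative ensheathing cells spread through each nerve. Your reporter would probably give only a sprinkling of round, mostly surface cells of uncertain identity, with or without anti-GFP.

After an hour's fixation, leave 300 µm horizontal slices in the antibody at 1:250 over two nights at 4°C, and label nuclei. Image the entire thickness, then look for processes encircling axon bundles in digital cross-sections.

Reports from other groups are inconsistent, so double-stain a few transgenic larvae to test this in your stock.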